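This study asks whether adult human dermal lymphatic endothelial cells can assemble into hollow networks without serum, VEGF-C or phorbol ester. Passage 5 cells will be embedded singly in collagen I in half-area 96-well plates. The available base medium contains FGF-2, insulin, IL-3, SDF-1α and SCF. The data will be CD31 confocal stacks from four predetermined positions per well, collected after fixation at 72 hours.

The primary arm will receive base medium plus forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM) immediately after polymerization, with full renewal at 48 hours. Base medium alone will serve as the control, because it yields mainly cords that appear to disintegrate and would understate what these cells can build. We will compare mean tube area per well, counting only structures with open lumens in cross-section. We expect branched tubes in the primary arm by 48–72 hours, but assume no effect size, since existing support is largely visual and from one laboratory.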